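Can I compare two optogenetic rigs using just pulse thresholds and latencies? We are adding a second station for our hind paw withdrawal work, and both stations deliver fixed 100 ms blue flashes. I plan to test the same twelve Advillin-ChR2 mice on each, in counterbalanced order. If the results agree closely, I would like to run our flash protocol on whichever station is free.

Yes, that is the right comparison. Agreement under pulses is misleading when you use it to claim that different mouse lines process light alike, since lines can diverge under slow ramps. You have the same animals on both rigs, so the afferents expressing ChR2 and their light sensitivity are the same, and you are testing the exact stimulus you will use. Calculate each mouse's threshold and typical latency at both stations and examine the paired differences. With the close agreement you describe, go ahead and use whichever station is free.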